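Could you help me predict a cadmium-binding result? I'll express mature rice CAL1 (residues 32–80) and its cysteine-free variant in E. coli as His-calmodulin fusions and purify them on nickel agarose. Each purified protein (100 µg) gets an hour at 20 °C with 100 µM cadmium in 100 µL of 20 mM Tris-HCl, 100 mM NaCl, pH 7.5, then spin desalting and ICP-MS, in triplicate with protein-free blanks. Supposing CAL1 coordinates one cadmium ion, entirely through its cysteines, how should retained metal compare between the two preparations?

Spin desalting separates protein from free metal, and ICP-MS then counts all the cadmium that travelled with the protein, whichever part of the fusion held it. Protein-free blanks correct for free cadmium passing through the column, but not for binding to the tag.

That matters here because calmodulin is itself a metal-binding protein. Cadmium is almost the same size as calcium and occupies its four EF-hands with roughly micromolar affinity, using oxygen ligands and needing no cysteine. Your buffer has no added calcium to compete, and the His tag may bind some cadmium too.

Each fusion is roughly 23 kDa, so 100 µg is about 4.3 nmol, or 43 µM. You supply 10 nmol of cadmium, only about 2.3 ions per protein. Calmodulin alone provides around 170 µM of sites for 100 µM cadmium, enough to capture most of the metal in either preparation. A cysteine site in CAL1 could fill completely, but it would mainly take cadmium that would otherwise have bound to calmodulin.

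I would therefore expect both preparations to retain substantial and similar amounts, up to roughly two cadmium ions per protein, rather than one for the wild type and none for the variant. The wild type may come out somewhat higher if the EF-hands lose metal during desalting while the cysteine site holds on, but that difference would not give a reliable stoichiometry. Similar readings would not count against cysteine coordination.

To test your model, cleave off and remove His-calmodulin, then compare equal molar amounts of the two peptides with cadmium in excess, normalising to the protein recovered after desalting. Check the wild type's free thiols, since cysteines in disulfides are unavailable for binding, and run His-calmodulin alone to measure its contribution. With the tag gone and the site available, you should see close to one cadmium per wild-type peptide and near background for the variant.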